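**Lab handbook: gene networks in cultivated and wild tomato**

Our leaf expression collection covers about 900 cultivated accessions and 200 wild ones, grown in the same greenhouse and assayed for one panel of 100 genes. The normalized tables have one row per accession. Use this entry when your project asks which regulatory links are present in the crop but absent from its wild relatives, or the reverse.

1. **Simulate network pairs first.** Use our sample sizes and realistic densities, effect sizes and distributions. Known answers let you choose an algorithm by running the steps below. PC is a reasonable start, though it may not finish with thousands of genes, and FGES is an alternative.

2. **Bootstrap the wild table.** Repeatedly draw 200 rows with replacement and fit a graph. Call the fraction of graphs containing an edge W. Frequencies are needed because single graphs are unstable and make weak shared links look crop-specific.

3. **Bootstrap the cultivated table at all 900 rows, giving C. Sort crop-only links by C − W.** Resist evening up the numbers here. Doing so hides real crop-only links along with spurious ones, and across a network that is usually a losing trade.

4. **Repeatedly draw 200 cultivated rows without replacement, giving D. Sort wild-only links by W − D.** Detection in the wild plants is unaffected, and D tends to be below C. AUROC normally equals or exceeds that of W − C. The switch between steps 3 and 4 is the heart of this procedure.

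5. **Evaluate each list in simulation.** Calculate AUROC and precision-recall area, with and without edge orientation, because these can favor different choices. If false leads are costly, also try W − C, which can be more dependable for precision.

6. **Take cutoffs from the simulations, for instance where F1 peaks.** The scores are not probabilities, and weak shared links can still reach the crop-only list.

7. **Give spare greenhouse space to new wild accessions.** The smaller group limits the comparison most, and few observations per gene make results worse.

8. **State the limits in your write-up.** The procedure is supported mainly for sparse, linear Gaussian networks of around 100 variables, with imbalances up to tenfold. It is untested for hidden confounders, links that differ only in strength, or subsampling both tables.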